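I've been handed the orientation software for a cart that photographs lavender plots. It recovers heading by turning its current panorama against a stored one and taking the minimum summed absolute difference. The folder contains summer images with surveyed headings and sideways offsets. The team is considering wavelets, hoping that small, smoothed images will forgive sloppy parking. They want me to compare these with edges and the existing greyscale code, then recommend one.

I could just run all three, but what would a win mean? Summer sky is much brighter than lavender, so the existing code probably aligns the nearest bush outlines, which move most with parking error. Edges and wavelet details give zero on uniform sky. I need to separate that effect from feature extraction.

First I'll convert to greyscale, choose a sky cutoff from the histogram and overlay the mask, watching for pale gravel caught by mistake.

Then comes the step that matters most. I'll write zero into the sky of stored and current images and retain every other intensity. Zero isn't an optimised choice, so I must confirm that it narrows the gap between sky and terrain. This becomes the baseline to beat, with the old code listed alongside. At 1°/px it could equal edges and pass wavelets, even if raw pixels come last.

Each candidate gets tested at 0.5, 1, 2 and 4°/px. I'll begin with magnitudes of first-level vertical Haar details and try horizontal ones at coarse settings. I doubt the team's smoothing idea. Wavelets seem to help by emphasising fine texture in distant plants, and shrinking the image hands control back to nearby objects. Summing magnitudes down each column will show me which objects carry the weight.

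I'll call an error over 22.5° a failure and report the sideways offset where 10% of locations fail. Then I'll vary the angle to see whether the order holds.

The cart will rock, so I also need images with 5° and 10° of pitch and roll, and some with an obstruction. Wavelets may suit strong pitch. Masked pixels may tolerate roll but suffer when blocked. Canny edges may survive blockage yet collapse under slight pitch at coarse resolution.

Those expectations come largely from simulated, uniform vegetation. I'll trust my own measurements, and repeat them before advising on dark skies or whole routes.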